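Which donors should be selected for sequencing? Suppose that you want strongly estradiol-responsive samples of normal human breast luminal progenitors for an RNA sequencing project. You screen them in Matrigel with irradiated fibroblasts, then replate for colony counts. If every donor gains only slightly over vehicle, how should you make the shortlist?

Suspect the feeders first. They lift colony-forming frequency unaided, concealing most of an estradiol response that is about twofold in denser, feeder-free gels.

Rescreen briefly precultured progenitors alone, at 50,000 per well in 96-well plates, with vehicle or 10 nM estradiol. Because labs disagree, include equally seeded feeder wells, where a raised baseline and reduced fold gain signal masking. Try reading PGR, GREB1, H19 and ESR1 together at 24 hours, and exclude nobody solely for flat PGR and TFF1. Shortlist donors by their feeder-free colony response.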